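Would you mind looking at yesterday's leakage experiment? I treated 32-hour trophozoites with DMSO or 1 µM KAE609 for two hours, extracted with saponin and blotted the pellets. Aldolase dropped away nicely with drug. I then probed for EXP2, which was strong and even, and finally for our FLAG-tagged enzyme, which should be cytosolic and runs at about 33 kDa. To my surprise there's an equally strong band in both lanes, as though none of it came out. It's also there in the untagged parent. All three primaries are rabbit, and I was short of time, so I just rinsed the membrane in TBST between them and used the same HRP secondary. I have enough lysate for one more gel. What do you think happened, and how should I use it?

That band is almost certainly EXP2 again. It also runs at about 33 kDa, and TBST doesn't remove bound antibody, so your anti-rabbit detection showed it a second time. That explains both the even signal and the band in the untagged parent. The aldolase loss says the extraction worked, and your enzyme may well have left with it.

Use the last gel to probe for FLAG first on a fresh membrane. Load equal cell equivalents of the DMSO and KAE609 pellets, the untagged parent and, if available, a known FLAG-positive sample. Cut at about 55 kDa and probe the top for BiP as a retained loading control. Image FLAG before reprobing for aldolase, which is close by at about 40 kDa, and leave EXP2 until last if you need it. Mouse anti-FLAG with a cross-adsorbed secondary would also let you retest the old membrane without spending lysate, once you've stripped it and confirmed with ECL that it's blank.

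A band that is present with DMSO, reduced with drug and absent from the parent means your enzyme leaks as expected. If it persists only in the tagged line, consider an organellar, membrane-bound or insoluble pool. If the parent still has it on the fresh blot, the FLAG antibody cross-reacts and needs replacing.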